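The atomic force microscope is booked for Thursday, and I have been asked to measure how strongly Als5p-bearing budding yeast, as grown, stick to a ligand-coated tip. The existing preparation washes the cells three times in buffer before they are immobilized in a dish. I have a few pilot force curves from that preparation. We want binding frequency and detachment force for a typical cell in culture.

I would be controlling tiny forces at the tip after putting the cells through three centrifuge runs. Force seems to cluster Als5p, and in bead assays just one spin with mild resuspension can boost binding by about two thirds. The pilot curves may therefore describe activated cells. How that translates into detachment force is something I must check myself.

I'll grow the yeast in buffered medium, transfer a little slowly to an adhesive-coated dish, let the cells settle, and measure in that same medium. There will be no pellet and no vortex. Probing also applies force, so I'll fix the contact settings and use the first few curves from each cell.

For comparison, I'll prepare spun and resuspended cells, plus some vortexed afterward, all in the same medium, with three dishes per treatment from two cultures. The untouched cells supply the reported baseline. If imaging demands another buffer, I'll first mimic the swap using culture medium and require agreement with untouched cells. Letting washed cells rest is an unproven substitute.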